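A water engineer naturally assumes that a brown or cloudy well in a Legiolert tray contains Legionella pneumophila, the organism that the test is sold to detect. Yet other bacteria can produce the same change. When one colonises an outlet, it yields positives so consistently that the outlet seems to harbour Legionella that resists treatment.

A microscopist places similar trust in CC1, an antibody for the oligodendrocytes that insulate nerve fibres. A day after mouse spinal cord injury it can also label neurons, for unknown reasons, and uninjured controls give no warning. In both cases, a change of setting brings a second population under the marker and inflates the count.

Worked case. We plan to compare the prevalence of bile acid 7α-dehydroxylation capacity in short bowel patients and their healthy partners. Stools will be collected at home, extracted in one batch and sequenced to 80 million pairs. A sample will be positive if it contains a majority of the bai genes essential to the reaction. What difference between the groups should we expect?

One identification rule is being applied to both a normal and a disrupted system. Sensible results in the first cannot reveal what else it recognises in the second.

The partners correspond to the uninjured controls, and most will be rightly positive. The patients resemble the colonised outlet. Their stools can contain baiA, baiB, baiCD, baiF and baiH with almost no secondary bile acids, probably because other bacteria encode related enzymes. These five make a majority, so both groups may approach universal positivity, concealing a real loss.

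The call should instead depend on baiE, a choice that comes from limited observation and could not be deduced from the analogies. Require two independent fragments, and use baiG and baiI as support without treating their absence as exclusion. Build references from Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25, and begin at 80% identity over 30 residues. Fewer references make negatives unreliable, and compensating with permissive matching can recruit baiE-like genes from outside complete operons. Check calls from both groups against fecal bile acids.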